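One thick skin vessel can emerge from tracing software as an entire mesh. Trained on chick membranes and eyes, the program finds far too many branches in fluorescent skin images, possibly because their widths and textures are unfamiliar.

Slow brain waves reverse polarity about 400 µm deep in anaesthetised adult rats' sensory cortex. At two weeks old, deep currents dominate, so adult landmarks place the reversal much too shallow. Both rules carry their original subjects' properties into new ones.

Exercise.

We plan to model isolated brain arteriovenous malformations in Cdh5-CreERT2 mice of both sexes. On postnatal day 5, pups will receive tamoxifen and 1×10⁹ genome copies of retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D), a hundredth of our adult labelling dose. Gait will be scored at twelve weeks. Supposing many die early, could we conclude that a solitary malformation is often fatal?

Solution. The dose descends from another task in other animals, and inherited numbers keep their original assumptions. Like the training images and adult landmarks, the labelling dose sets a misleading standard. It is meant to reach many cells, whereas isolated lesions need rare events, and newborn endothelium may be unusually susceptible. We would be blaming one lesion for the harm done by dozens, so the conclusion fails.

Expect nearly sixty lesions per brain at 1×10⁹ copies. Choose the dose from the count wanted: about 3×10⁷ gives roughly two and permits adult survival. The evidence is thin, so pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸, recording survival and surveying whole brains before attributing any death to a single lesion.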